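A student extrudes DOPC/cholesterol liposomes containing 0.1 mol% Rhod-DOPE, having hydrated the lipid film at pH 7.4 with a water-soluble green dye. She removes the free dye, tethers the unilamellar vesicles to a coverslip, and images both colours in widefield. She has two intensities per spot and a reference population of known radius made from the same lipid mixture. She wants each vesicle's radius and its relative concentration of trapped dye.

Brightness counts fluorophores, so the derivation starts from where they sit. When Rhod-DOPE is premixed into ionizable-lipid RNA particles, its signal follows volume, probably because cationic lipid pulls the anionic label into the core during acidic mixing. These vesicles, however, are neutral bilayers around water. They have no lipid core to enter, and the ordinary area calculation is right.

With σ labels per unit area in each of two thin leaflets, rhodamine intensity is R ∝ 8πr²σ. Dividing by the reference gives

r = r_ref × (R/R_ref)^(1/2).

The soluble dye fills the lumen at concentration c, so green intensity is G ∝ c(4/3)πr³. Substituting for radius gives

c ∝ G/R^(3/2).

She should subtract background, correct for uneven illumination, and apply these two expressions to each spot. A vesicle with four times the reference rhodamine signal has twice the radius, and at equal concentration it will be eight times as green. For the smallest vesicles, she should subtract the bilayer thickness, about 4 nm, from the outer radius when calculating lumen volume.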